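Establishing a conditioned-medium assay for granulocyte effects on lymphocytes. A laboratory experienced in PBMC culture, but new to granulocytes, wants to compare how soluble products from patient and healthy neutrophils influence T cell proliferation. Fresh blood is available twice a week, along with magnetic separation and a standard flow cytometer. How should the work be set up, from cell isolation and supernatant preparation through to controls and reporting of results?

Bank supernatants as blood arrives, then test them together on cryopreserved PBMCs from one healthy donor, repeating with two more.

Process a patient and control in parallel within two hours of collection. Use negative magnetic selection directly from EDTA blood, which retains the low-density neutrophils lost on Ficoll. Neutrophils activate easily, so work at room temperature without vortexing, and aim for 95% purity (CD66b, CD16).

Culture at 2 million/mL in RPMI with 150 µM arginine and 10% heat-inactivated, dialysed FBS for four hours, with and without 100 nM fMLP. Also harvest unstimulated cultures at 24, 48 and 72 hours, with and without 1 mM nor-NOHA (an arginase inhibitor) from the start. Early supernatants can boost proliferation, whereas arginase needs two to three days to deplete arginine and suppress it. Timing may vary, so pilot this, comparing with complete serum. Later material comes largely from dying cells. Record annexin V staining, spin at 300 g, respin the supernatant at 2,000 g and freeze single-use aliquots at -80°C.

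Stimulate 100,000 CellTrace Violet-labelled PBMCs per well in triplicate with soluble anti-CD3 and anti-CD28, piloting 0.1 to 1 µg/mL for a submaximal response. Add 12.5, 25, 50 or 100% supernatant and read on day four. Include unstimulated cells, stimulated cells and identically processed cell-free medium, with and without fMLP or inhibitor. If nothing happens, try fresh co-culture, since short-lived oxidants will not transfer.

Report CD4 and CD8 division indices relative to the matched medium control for each conditioning time, alongside live counts, neutrophil purity and processing times. Each neutrophil donor counts as one replicate.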